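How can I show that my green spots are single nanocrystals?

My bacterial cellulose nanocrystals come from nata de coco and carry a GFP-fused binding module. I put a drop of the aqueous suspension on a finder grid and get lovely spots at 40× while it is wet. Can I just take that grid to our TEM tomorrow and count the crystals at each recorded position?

You could wrongly conclude that your spots were clusters or empty film, because crystals wander and clump as the water evaporates. Pre-drying is no cure, since it dims GFP.

Make a new grid with 1% gelatin, which keeps crystals dispersed, glowing and anchored, yet visible by TEM. Combine equal masses of 2% gelatin and 0.002 mg/mL crystals, heat for 15 minutes at 45 °C, and cool. Apply 5 µL, blot after 2 minutes, and capture fluorescence right away. Then dry it for TEM without staining. Residual movement hasn't been quantified, so match surrounding spots before counting.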